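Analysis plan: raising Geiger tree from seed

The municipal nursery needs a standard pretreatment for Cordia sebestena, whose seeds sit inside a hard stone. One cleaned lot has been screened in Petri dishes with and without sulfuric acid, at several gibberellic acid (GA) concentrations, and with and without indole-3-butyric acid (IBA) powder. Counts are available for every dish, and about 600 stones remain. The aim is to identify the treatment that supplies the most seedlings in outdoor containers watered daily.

The decision will rest on a container trial, and no component will be eliminated beforehand. Dish rankings can reverse in draining soil, where GA alone may fail and a combination of apparently useless or harmful steps may succeed. Leaching of GA from pots and mold on IBA in wet dishes are possible but untested causes. The evidence comes from one related species at one site, so this trial is our check.

1. Use the dish counts to set doses. Tabulate every combination, since acid may help with IBA and hurt without it, averaging to nothing. Calibrate acid time on spare stones of this species.
2. Randomly assign about 70 stones to each of six groups: untreated, acid, GA, IBA, acid plus GA, and acid plus GA plus IBA. Retain the last group however badly it ranked. This size will reveal only large differences.
3. Apply acid first, with protective equipment, because it would degrade the hormones. Neutralize, wash and dry. Soak in GA, drain and dry. Add IBA last so that it stays on.
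4. Sow one stone per production container, intermix the groups, and use the nursery's usual soil and irrigation.
5. Count weekly for at least two months, because emergence can take about three times as long as dish germination. Score a stone as a success if it has a live seedling at the final count.
6. Fit a binomial model to successes out of stones sown. For treatments present in both settings, fit logit(p) = treatment + setting + treatment × setting. The interaction tests whether treatment effects change, although separate runs may differ in more than setting.
7. Select on container performance. Compare GA with acid plus GA to judge scarification, and acid plus GA with the full combination to judge IBA.
8. If nothing emerges, test viability before judging any treatment.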